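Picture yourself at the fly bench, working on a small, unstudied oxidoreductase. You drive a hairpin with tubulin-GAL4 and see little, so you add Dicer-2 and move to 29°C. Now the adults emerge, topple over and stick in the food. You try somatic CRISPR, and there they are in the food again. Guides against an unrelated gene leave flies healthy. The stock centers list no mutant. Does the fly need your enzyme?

You cannot say yet. The tools have different off-targets, but many different injuries end with a fly in the food. Boosting RNAi makes such injuries more likely, and harmless control guides tell you nothing about what your own guides cut. We don't know how often this kind of agreement misleads, so check your own gene.

Cross the guide line to nos-GAL4 with UAS-Cas9. Recover and sequence two independent deletions that remove essential coding sequence and shift the frame, and check whether your gene sits inside another. Raise trans-heterozygotes at 29°C, inverting the vials before eclosion so that you can count helpless adults. If the nulls topple too, claim a requirement, preferably with rescue.

Suppose they walk away happily. Could they have compensated for the loss? Put the hairpin into null and wild-type backgrounds and compare. Compensation predicts that the nulls are spared. If they still collapse, with no functional target left to silence, you have an artifact. That verdict covers only that hairpin, so test the guides separately.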